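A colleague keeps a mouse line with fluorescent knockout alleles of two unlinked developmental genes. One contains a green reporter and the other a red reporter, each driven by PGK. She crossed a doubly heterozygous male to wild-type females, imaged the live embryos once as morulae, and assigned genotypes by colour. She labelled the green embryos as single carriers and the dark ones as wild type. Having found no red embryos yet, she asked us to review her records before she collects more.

The labels are premature, because both dishes may contain carriers of the red allele. Sharing a PGK promoter does not guarantee that two cassettes appear together. Each can follow its host gene's onset, which is around eight cells at Pou5f1 but not until the blastocyst at Sox2.

She should first look up when the embryo itself strongly transcribes each of her genes, ignoring maternal RNA and trace expression. For each colour, the expected visible fraction is p = t × d, where transmission t is 0.5 and d is the detectable share of carriers. She can start with d near zero before host onset and near one afterwards.

Between the onsets, this predicts half green and half dark, with red carriers making up half of each dish. Four equal classes emerge only after both onsets.

This prediction rests on few loci, and fluorophore brightness or maturation could also matter. She should follow individual embryos beside noncarriers, genotype them, and adopt the earliest stage that separates both alleles cleanly.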